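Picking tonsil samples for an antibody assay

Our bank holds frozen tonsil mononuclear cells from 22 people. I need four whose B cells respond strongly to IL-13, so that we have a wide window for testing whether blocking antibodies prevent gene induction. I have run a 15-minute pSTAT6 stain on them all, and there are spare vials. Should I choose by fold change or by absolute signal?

Best answer: Either could select samples with hardly any window. People differ in their expression of IL-13Rα1-LOR1a, a short-tailed receptor that allows STAT6 phosphorylation but drives many genes poorly and opposes the full-length form. A bright sample may therefore do little afterward.

Choose on CD23 induction. Purify B cells by negative selection and culture each sample with and without 20 ng/mL IL-13. At about 24 hours, stain for viability, CD19 and CD23. Subtract the untreated percentage of CD23-positive live B cells from the treated percentage. The control must spend the same time in culture, since starting CD23 varies and drops quickly. If nearly everything turns positive, reduce the dose.

Take the four largest differences and confirm them from fresh vials. Keep your phosphorylation data for troubleshooting: strong pSTAT6 without CD23 suggests a downstream defect, while losing both may mean a bad thaw.

The donor evidence is limited and may not carry over exactly to tonsil, so pilot the dose and timing, and plot the two readouts against each other.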